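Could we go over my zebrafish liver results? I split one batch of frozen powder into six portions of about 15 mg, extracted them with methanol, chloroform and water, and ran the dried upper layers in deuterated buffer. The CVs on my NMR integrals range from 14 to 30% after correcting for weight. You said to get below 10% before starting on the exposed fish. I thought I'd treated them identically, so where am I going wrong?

At 15 mg, my first suspects are weighing the frozen powder and recovering the upper layer. Frost and cold tubes can easily put the weight out by a milligram or two, and collecting a small layer by eye is hard to repeat, however careful you are.

Your existing data can narrow it down. Divide each integral by its mean across the six portions and see whether all the metabolites in a portion are high or low together. If so, and total area normalisation brings the CVs near 10%, the problem is amount or recovery. If the CVs improve without weight correction, suspect the weights. Check the TSP area and width too, since a variable reference shifts everything.

If particular metabolites vary independently, suspect partial thawing, especially if lactate, alanine, glucose or inosine follow your weighing order. If mainly the small peaks are poor, noise or baseline is more likely. Run one tube three times, reinserting it each time and processing identically. Strong peaks should repeat within about 3%. If only weak ones fail, use more scans.

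For the next attempt, keep the powder, spatula and preweighed tubes on dry ice, weigh quickly with the caps on, and add cold methanol before anything thaws. Use generous fixed volumes, such as 400 µL methanol and 160 µL water for bead homogenising, followed by 400 µL chloroform and 200 µL water. Vortex, leave on ice for ten minutes and spin for ten minutes at 4 °C. Take exactly 500 µL of the upper layer, staying clear of the interface. Dry without heat and redissolve thoroughly in one batch of buffer containing TSP. Measure the chloroform with a glass syringe, as it drips from ordinary tips.

Alongside those, pool some extra upper layer and split it six ways before drying. If these agree but the powder portions don't, the trouble lies in portioning or extraction, so grind finer and try 30 mg. If both scatter, concentrate on drying, redissolving and acquisition.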